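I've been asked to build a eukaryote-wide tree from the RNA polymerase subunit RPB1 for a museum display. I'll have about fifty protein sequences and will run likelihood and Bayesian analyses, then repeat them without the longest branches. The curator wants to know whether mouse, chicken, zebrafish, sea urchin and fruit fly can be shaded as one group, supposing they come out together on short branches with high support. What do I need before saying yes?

I'd hesitate if the group were a surprise. In deep RPB1 trees, slowly evolving sequences can form an unexpected clade that keeps strong support after long branches are removed. I would call such a clade unresolved until something beyond that gene backed it.

But these five are all animals, a lineage established by anatomy and many other genes. Close relatives also mask each other's divergence, so looking slow is nothing against them. I'll check the alignment, run the trees as planned and, if the five group together, tell the curator to shade them.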